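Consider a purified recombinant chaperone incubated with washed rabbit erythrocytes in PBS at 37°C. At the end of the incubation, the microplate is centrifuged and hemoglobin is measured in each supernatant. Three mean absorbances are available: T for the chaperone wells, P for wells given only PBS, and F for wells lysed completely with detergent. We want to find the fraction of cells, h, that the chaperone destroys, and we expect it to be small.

Let B be the background absorbance with protein present. Lysing a fraction h of the remaining cells gives T = B + h(F − B), so

h = (T − B) / (F − B).

Substituting P for B assumes that protein leaves background lysis unchanged. But protein can protect washed cells that would lyse in PBS, making B smaller than P. Then T = P implies h = (P − B) / (F − B), which is positive.

Therefore, rerun with concentration-matched bovine serum albumin in the same buffer to estimate B. Equal protection is an assumption, so check small values with a dose series and another inert protein.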